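## Good viability can hide a poor harvest

When human iPSC aggregates are dissociated by stirring in a 0.1 L Vertical-Wheel bioreactor, recovery depends on the growth medium. After a direct switch from mTeSR1 to CTS E8, PluriStem or NutriStem, roughly one-third to two-thirds of the cells are lost at harvest. Viability gives only a weak warning, reading about 80–90% rather than above 90%. These cultures expand well at first but barely grow by the third passage, although it isn't established that harvesting causes this decline. Judging by viability and one expansion can therefore commit you to a failing process.

One possible, untested explanation is that these media leave cells prone to lysis under shear, with released DNA trapping more cells. Alternatively, an abrupt switch and sparse feeding may weaken cells in these media, so they lyse whatever the stirring speed.

## Choose a medium that tolerates stirred dissociation

Grow cells in mTeSR1 or StemFlex when harvesting in 20 mL Accutase with 10 µM Y-27632 at 80 rpm for 20 minutes. Both give essentially full recovery and sustained growth, even after a direct switch to StemFlex.

Run any other candidate beside one of these for three six-day passages, using your intended harvest and reseeding at 20,000 cells/mL. Track expansion and recovery at each passage.

## Count before and after harvest

1. Withdraw 3 mL of well-mixed culture and pellet it.
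2. Digest in 1 mL Accutase at 37°C for 20 minutes, flicking every five minutes. Triturate and count.
3. Divide cells/mL by three and multiply by the remaining culture volume.
4. Harvest the vessel and divide recovered cells by that total.

This reveals loss, but not its cause. If recovery is near 100%, with no stringy debris from lysis in either tube or vessel, continue passaging. Otherwise, use mTeSR1 or StemFlex.

## Where the warning applies

These differences in recovery are known for one line, 4YA, under this harvest protocol, with no adaptation and one half-volume feed in six days. Whether they extend to other lines, scales or feeding schedules isn't established, although mTeSR1 and StemFlex also sustain growth in the TC1133 and PLX1 lines. Viability remains the right measure of what fraction of recovered cells are intact.

## Decide whether to switch

If you need a medium that gives poor recovery, first try a shear protectant such as Pluronic during culture, at several concentrations. Other options are extra feeding, prior adaptation and slower harvest stirring, though slower stirring may leave aggregates undissociated. None is an established remedy, so test each separately beside an unchanged vessel. Switch only when near-full recovery and steady growth hold through three passages.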